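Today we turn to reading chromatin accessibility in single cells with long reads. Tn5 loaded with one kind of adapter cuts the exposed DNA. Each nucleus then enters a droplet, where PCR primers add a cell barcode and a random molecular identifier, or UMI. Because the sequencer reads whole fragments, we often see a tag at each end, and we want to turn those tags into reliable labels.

Most dual-barcode reads in these libraries carry the same UMI at both ends, roughly four in five, although you should measure your own share. Independent priming would almost never do that. The likely explanation, inferred from read structure, is that a strand's complementary adapters pair, letting it copy its own tag. So keep these reads, because they are normal products. Reverse-complement one tag and compare the UMIs, allowing an edit distance that few pairs shuffled within the cell would pass. Where they match, use the two copies to correct each other's sequencing errors.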